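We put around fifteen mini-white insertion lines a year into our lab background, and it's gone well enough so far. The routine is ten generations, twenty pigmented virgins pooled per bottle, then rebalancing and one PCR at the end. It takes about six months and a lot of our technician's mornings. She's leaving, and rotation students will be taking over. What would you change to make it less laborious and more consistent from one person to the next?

I'd cut to six generations and run the lines in one or two synchronized batches a year. That leaves about 2% unlinked donor background. Keep ten for lifespan or subtle behavioural work, since linked DNA clears slowly.

1. Use five to ten carrier virgins per vial, in duplicate, on a fixed fortnightly schedule at 25°C.
2. Consider putting a Y-linked hs-hid into your background males. Heat-shocking their larvae at 37°C for one to two hours kills the sons, eliminating timed virgin collection. Pilot it first, and skip the shock when you need males.
3. Run insertion-specific PCR on arrival and midway too, catching mistakes early.
4. Give students one checklist with eye-colour photographs, and keep the previous generation at 18°C. If carriers of the same age and sex differ in shade, breed each shade separately and choose by junction PCR. A second insertion may be segregating, and yours could be the paler one.
5. Use balancers already in your background.

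Have your technician supervise one student round before leaving.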